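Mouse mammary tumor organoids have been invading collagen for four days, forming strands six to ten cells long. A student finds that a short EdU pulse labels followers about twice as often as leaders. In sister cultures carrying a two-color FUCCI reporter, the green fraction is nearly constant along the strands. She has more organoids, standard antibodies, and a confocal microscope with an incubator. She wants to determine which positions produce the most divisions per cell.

**Question 1. Why can't her present measurements settle this?**

EdU locates DNA synthesis, which precedes division by hours. If position swaps favor the advance of G2 cells, a cell can replicate at the rear and divide at the tip. Leaders could then divide most often. FUCCI green combines S and G2, so opposing gradients can cancel.

**Question 2. What should she measure in fixed strands?**

She should rank cells from the tip and score S by EdU, M by phospho-histone H3, G2 by cytoplasmic cyclin B1 without phospho-histone H3, and cycling cells by Ki-67. The key step is plotting G2/S and M/Ki-67 beside the raw fractions. Fixed positions and uniform phase durations predict flat ratios, while a rise toward the tip suggests drift. Raw mitotic fractions predict divisions per cell.

She should then give EdU pulses of 15 to 120 minutes and fix without a chase. Labeled G2 cells have just left S, and unlabeled ones are older. Drift predicts that the youngest follow the S profile and the oldest gather in front, although late S cells can contaminate the youngest group.

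**Question 3. How can she establish that drift explains the pattern?**

Results from different labs conflict, and live confirmation is limited, so she needs her own movies. Counting divisions per cell-hour by position excludes prolonged mitosis. She should align roughly a hundred tracks backward from division and average signed velocity relative to the moving tip, looking for advance in G2 and almost none earlier. Single tracks and unsigned speeds will obscure it.

Finally, she should model each phase fraction as ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance from the tip. Tracks supply diffusivity D and velocity V, with added negative velocity in G2. Phase durations set transitions, each mitosis yields two cells, and position-dependent cycle entry is fitted to the S profile. Matching the observed mitoses shows that drift suffices. Whether leaders actually overtake followers in division rate depends on the S gradient, drift speed, and G2 duration.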